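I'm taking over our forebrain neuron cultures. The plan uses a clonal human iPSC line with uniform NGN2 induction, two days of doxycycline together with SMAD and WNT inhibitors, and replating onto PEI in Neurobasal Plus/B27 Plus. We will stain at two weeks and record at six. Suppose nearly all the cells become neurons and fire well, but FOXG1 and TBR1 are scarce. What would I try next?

Transgene silencing would be most people's guess, but near-complete conversion would rule it out.

What I notice is the timing of the signals. The regional instruction is brief and arrives with differentiation already under way, and then a complex medium follows while the cells remain impressionable. Developing cells respond to what is present during that window, whether or not I intended it as an instruction.

Both steps work against me. SMAD and WNT inhibition alongside NGN2 adds little FOXG1, whereas patterning beforehand raises it about a hundredfold over NGN2 alone. Immediate Plus then favours posterior genes and suppresses TBR1, perhaps because of retinoids. Since the neurons still fire, I could easily blame the clone and waste months replacing it.

I would change both steps, because a different medium alone won't make these cells cortical. First comes six days of 500 nM LDN193189 with 1 µM each of PD0325901 and IWP2, confirming PAX6 and FOXG1 before the two days of doxycycline. Then I'd replate in standard Neurobasal with retinoid-free B27, and introduce Plus only after a week. At the two-week stain, I'd look for about 80% of cells positive for each of FOXG1 and TBR1.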